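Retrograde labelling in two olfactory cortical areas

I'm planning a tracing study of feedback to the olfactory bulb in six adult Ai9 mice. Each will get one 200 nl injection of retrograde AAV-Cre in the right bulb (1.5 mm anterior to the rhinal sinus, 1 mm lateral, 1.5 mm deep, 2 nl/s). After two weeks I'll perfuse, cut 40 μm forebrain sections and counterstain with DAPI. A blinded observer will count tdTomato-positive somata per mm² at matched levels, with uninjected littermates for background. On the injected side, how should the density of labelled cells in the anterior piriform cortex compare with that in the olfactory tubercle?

If this experiment misled me despite clean littermates, I would suspect label that depends on the injection but doesn't reflect feedback. Piriform pyramidal cells project to the bulb, whereas the tubercle is essentially striatal and receives bulbar input without appreciably returning it, so the likely error would be a falsely positive tubercle.

Could Cre cross forward from infected mitral and tufted cells? Ai9 needs very little Cre, and uninjected mice wouldn't reveal that. But anterograde transsynaptic spread is chiefly a feature of high-titre AAV1, and it would have to rival direct retrograde uptake to erase the contrast. With a retrograde capsid at two weeks, I'd expect scattered cells at most.

I also wonder about red bulbar axons, which will cover the superficial layers of both regions. These would distort a fluorescence measurement, but I am counting somata with DAPI nuclei. Finally, virus could spread into the anterior olfactory nucleus, though 200 nl placed this far forward should stay largely in the bulb, and modest spill would mainly add piriform cells.

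I therefore expect a much higher density in the ipsilateral anterior piriform cortex, mainly in layers 2 and 3, with the tubercle at or near background despite its labelled fibres.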